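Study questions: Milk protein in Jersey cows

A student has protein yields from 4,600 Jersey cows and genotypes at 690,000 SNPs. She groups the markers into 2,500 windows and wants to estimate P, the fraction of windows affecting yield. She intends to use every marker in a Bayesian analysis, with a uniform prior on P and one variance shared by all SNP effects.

There are 150 SNPs for every cow, and nearly 280 in an average window.

**1. What could this do to her estimate?**

It could drive P toward one, probably because even windows without causal loci have enough markers to fit residual noise. Several chains can agree on the same inflated answer.

**2. Would a separate variance for each window solve this?**

No. Excluding a window and shrinking its variance would have nearly the same effect, so P would linger wherever she started it.

**3. What should she do?**

She should keep the shared variance and run a pilot on about 50,000 evenly spaced SNPs, since the true P is independent of marker density. With w windows included, each iteration draws P from Beta(1 + w, 2,501 − w). Chains started at 0.04 and 0.4 should meet well below one. Because recovery is untested for real traits, she should also check it by simulating known values on her genotypes. She then holds P at the pilot's posterior mean while fitting every marker.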